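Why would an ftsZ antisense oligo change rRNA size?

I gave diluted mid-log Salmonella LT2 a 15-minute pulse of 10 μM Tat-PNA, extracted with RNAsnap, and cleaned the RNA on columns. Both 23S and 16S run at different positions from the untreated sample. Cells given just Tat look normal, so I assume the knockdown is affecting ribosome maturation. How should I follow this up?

Best answer: Start by changing your lysis. RNAsnap uses hot formamide, which can produce a pronounced rRNA shift in Tat-PNA-treated cells regardless of the PNA's target. Cleanup leaves the shift in place, whereas lysozyme extraction with the same columns gives ordinary bands. Your Tat control doesn't exclude this, because the free peptide can look normal, as can KFF and RXR conjugates at 5 μM. Every intact conjugate needs its own check.

1. Set up untreated, targeting, scrambled and free peptide cultures for each carrier, with around five million cells in each.
2. End the pulse with RNAprotect Bacteria and leave for 10 minutes.
3. Centrifuge at about 21,000 × g for 20 minutes at 4°C.
4. Take up the pellet in TE, pH 8.0, with 0.5 mg/mL lysozyme. Allow 5 minutes at room temperature, with three quick vortexes.
5. Mix in 3.5 volumes of RLT buffer.
6. Add absolute ethanol at 1.5 times the combined volume, giving 60%, and purify on miRNeasy columns. For 100 μL of lysate, that means 350 μL RLT and 675 μL ethanol.
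7. Load equal amounts, 60–100 ng, on a 6% polyacrylamide gel with 7 M urea, and stain with SYBR Gold.

Treated and untreated bands should now line up. To settle the cause, split a treated culture between the two lysis methods and keep the columns identical. A shift that appears with scrambled conjugate too, and goes away with lysozyme, is no evidence of antisense damage.

Be careful with substitutions. TRIzol can under-recover RNAs over 1,000 nucleotides, and standard RNeasy cleanup at 35% ethanol can lose those of 100–200. Conjugates may also give a smear below 100 nucleotides, which is unidentified and doesn't prove degradation.

Support for all this is confined to dilute cultures of one strain. Bound conjugate might slow the RNA, but that is untested, so judge the shift's direction and size from your own gel.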